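In cryo-EM of full-length, detergent-solubilized HSV-1 glycoprotein B (gB), the central-helix prolines H516P and N511P each trap the trimer in an open, "primed" conformation. If you want closed prefusion gB, copying the usual "prefusion-stabilizing" H516P mutation costs you the very state you are after. Wild type is already about three-quarters or more closed, whether recombinant or extracted from virions.

A likely explanation is that the central helix is straight in both closed and postfusion gB, so prolines penalize both. Disturbed packing in the helix bundle is another contender. Either way, avoiding prolines is not enough, because H534F also eliminates the closed state.

For purified, full-length gB, H516P remains a good choice when you want a uniformly open sample, only need to prevent the postfusion form, or work on a surface shared by the open and closed states.

One way to prepare wild type is to express residues 31–904 with a signal peptide and an N-terminal 3×FLAG tag in Expi293F cells, then extract in 1% DDM/CHS at pH 8.0 for 2 hours at 4°C. Expect roughly a tenth of particles to be open and another tenth postfusion. Leave the tethering helix around residues 90–105 intact, since disrupting its binding face gives only postfusion particles.

For a uniformly closed sample, add the S392C/A527C disulfide without any proline. It removes detectable open and postfusion particles but locally distorts the loop carrying residue 392.

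Subclassify prefusion-like particles in three dimensions and compare each class with the closed and open wild-type models. Closed gB has straight, tightly bundled helices and a sealed apex, whereas open gB has a cracked apex and a kink near residue 511. If even wild type is mostly open, examine your extraction and processing.

Soluble HSV-1 ectodomains carrying H516P among their stabilizing mutations are also open, but it isn't established that wild type or S392C/A527C stays closed as an ectodomain. For ectodomains or other herpesviruses' gB, classify the particles before changing a construct, and keep it if it is mostly closed.

For closed, full-length HSV-1 gB, leave out the central-helix prolines. Use wild type for native detail and S392C/A527C for uniformity.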